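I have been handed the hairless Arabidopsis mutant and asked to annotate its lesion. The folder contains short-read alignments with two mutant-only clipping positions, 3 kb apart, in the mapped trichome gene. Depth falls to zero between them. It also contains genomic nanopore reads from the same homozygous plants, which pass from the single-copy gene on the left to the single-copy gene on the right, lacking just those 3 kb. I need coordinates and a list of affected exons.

Could either position be a false address? That happens when a plant has sequence the reference lacks, and its short reads get placed on a similar repeat somewhere undisturbed. Here I already have continuous molecules connecting both unique neighbours, and their only gap coincides with the clipping. The location is established, so I have no reason to amplify each site or rebuild the reference.

I will record an ordinary deletion, use the short split reads to fix the exact junction, and intersect the interval with the annotation to list the lost exons.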